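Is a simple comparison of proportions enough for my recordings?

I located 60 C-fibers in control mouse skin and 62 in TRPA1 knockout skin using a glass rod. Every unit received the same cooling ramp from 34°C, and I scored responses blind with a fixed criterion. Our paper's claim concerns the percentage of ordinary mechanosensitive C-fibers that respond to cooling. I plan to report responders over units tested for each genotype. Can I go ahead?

Yes. Rod sampling falls short when you want to describe all remaining cold sensitivity, because a sample this size can skip rare, powerful responders. That question calls for an additional ice search. Your claim concerns prevalence among common mechanosensitive fibers, which is exactly what you sampled, and you cooled every unit regardless of its behavior. Divide responders by units tested and report the genotype difference with a confidence interval, allowing for units that share a mouse. Keep the conclusion worded for that population. You need no further search.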